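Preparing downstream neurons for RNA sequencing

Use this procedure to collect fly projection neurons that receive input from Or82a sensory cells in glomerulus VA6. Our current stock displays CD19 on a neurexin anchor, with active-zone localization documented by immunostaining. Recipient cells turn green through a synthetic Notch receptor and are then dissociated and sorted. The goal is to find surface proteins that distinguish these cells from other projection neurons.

Sorting immediately could attribute non-partners' genes to VA6 targets, because neurexin ligands can label other glomeruli's neurons despite convincing synaptic staining.

1. Try synaptobrevin and syndecan anchors, which tend to be selective.
2. Image intact brains with receptor broadly expressed in projection neurons only and a membrane reporter, because dissociation destroys dendritic evidence.
3. Count labeled uniglomerular neurons with dendrites outside VA6, since these are recognizable non-partners.
4. Sort only with ligands that do not exceed driverless background, to limit contamination. Labs report mixed results, so check every anchor yourself.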